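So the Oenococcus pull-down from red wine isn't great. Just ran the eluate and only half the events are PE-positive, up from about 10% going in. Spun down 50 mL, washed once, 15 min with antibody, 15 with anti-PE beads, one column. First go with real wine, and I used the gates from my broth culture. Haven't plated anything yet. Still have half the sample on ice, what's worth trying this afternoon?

Check the gates before repeating the pull-down, because your purity may be better than it looks. Wine-grown Oenococcus can be smaller and dimmer than broth cells, and wine debris overlaps bacteria on scatter. Stain a little input and eluate with a DNA dye such as SYTO 9, gate on DNA-positive events, and set the PE boundary using wine cells with the dye but no antibody. Compensate, since SYTO 9 spills into PE.

That, plus a minute under phase contrast, should tell you which problem you have. If the negatives lack DNA, they are debris and may not matter. If they are cocci in pairs and chains forming a dim PE shoulder, suspect weak labelling. Clearly negative yeasts or rods mean column carryover, which is common after one pass.

The most useful quick fix is to put your existing eluate over a fresh column, wash three times and elute. A fivefold rise in purity on the first pass suggests the capture is basically working.

For the sample on ice, wash two or three times in PBS with 0.5% BSA and 2 mM EDTA, spinning at about 5,000 g for ten minutes. Residual acid and polyphenols interfere with antibodies, so check that the pH is near 7 and add 1% soluble PVP to the first wash if you have it. Filter through 30 to 40 µm mesh, stain for 30 minutes in the cold, and wash out free antibody before adding the beads, as it competes for them. Then run two columns.

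Keep the flow-through and count it. Many bright cells there suggest too few beads or an overloaded column. If staining stays weak, spike broth cells into a little washed wine pellet. Dimming of those cells implicates wine residue, while bright spiked cells suggest your wine population expresses less antigen and may need another antibody.

Plate the input, flow-through and eluate today on MRS with tomato juice at pH 4.8, plus cycloheximide, since colonies take a week or more.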